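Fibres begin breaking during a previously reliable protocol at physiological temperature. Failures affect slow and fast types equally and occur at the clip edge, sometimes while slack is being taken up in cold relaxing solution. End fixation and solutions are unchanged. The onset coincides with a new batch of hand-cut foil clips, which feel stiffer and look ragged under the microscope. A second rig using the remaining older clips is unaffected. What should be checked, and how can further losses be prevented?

The new clips are almost certainly cutting the fibres. Breakage in cold relaxing solution, under almost no load, points to damage during mounting, and the timing, location and unaffected second rig all agree. Stop using this batch and share the older clips until you have replacements.

Burrs are the likeliest fault. Compare old and new clips under high magnification, especially the edge where the fibre exits. Recut with a fresh blade on a hard backing, pressing down rather than dragging, then flatten the clips between glass slides. Fold them with any remaining burr facing away from the fibre, after rinsing in ethanol and water.

The stiffness suggests a second fault, thicker or harder foil, which takes more pressure to close and crushes the fibre. Check the packaging and measure a stack of ten layers with a micrometer, comparing it with the old stock if any remains. Reorder the original thickness in soft, annealed aluminium, since neater cutting won't cure the wrong temper. Close the wings only enough to grip, keeping the clip edge on the fixed portion of the fibre.

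To confirm it quickly, mount five or six spare fibres on the affected rig with an old clip at one end and a new one at the other, alternating which goes on the motor. Consistent failure at the new clip settles it. If the old ends fail too, check hook alignment and the forceps tips, and have the second rig's operator mount a few.

Before returning to valuable samples, take several fibres with replacement clips through the full warm protocol. If hand cutting remains inconsistent, order photochemically etched clips, which are free of burrs. Tying with fine monofilament can bridge the gap, although it changes end compliance.

Flag data from fibres that survived in the suspect clips, because partial tears can lower force and stiffness, and keep a few old clips as a reference for future batches.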